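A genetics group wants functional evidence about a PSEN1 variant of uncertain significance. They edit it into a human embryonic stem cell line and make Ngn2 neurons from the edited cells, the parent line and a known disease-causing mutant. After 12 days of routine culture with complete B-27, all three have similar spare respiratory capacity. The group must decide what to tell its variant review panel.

**1. What would most people try first, and why does it fall short?**

Most would add replicates and report no effect. Yet even the known mutant looks normal. Antioxidants in complete B-27 probably buffer presenilin-related stress, and replication cannot undo that.

**2. How should the experiment be redesigned?**

Use B-27 minus antioxidants from day 5 as the primary condition for all three lines, feeding every three days. Assay at days 12 and 20, since Ngn2 alone may take 20 days to expose a loss that added miR-9/9* and miR-124 can reveal in 12. Compare FCCP-stimulated respiration divided by baseline respiration, first subtracting the rate left after rotenone and antimycin A from each. Confirm comparable survival and maturation.

**3. What could the panel conclude?**

A lower ratio would indicate vulnerability under reduced antioxidant support, without proving that the variant causes disease. Support for this approach is limited and varies by laboratory, so validate it in these cells by running both supplements side by side. Unless the known mutant separates from its control, a normal variant result says little.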